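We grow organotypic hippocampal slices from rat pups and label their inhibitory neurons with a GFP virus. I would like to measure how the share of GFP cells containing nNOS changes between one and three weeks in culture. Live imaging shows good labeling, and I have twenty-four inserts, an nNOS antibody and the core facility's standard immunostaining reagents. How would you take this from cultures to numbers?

Check the facility's fixative first, as it is probably 4% paraformaldehyde. That strength can conceal nNOS, likely by masking epitopes, and you might overlook half your positive cells while a few bright ones make the stain look successful. Reduce both strength and exposure, using brief immersion in 1% paraformaldehyde in 0.1 M phosphate buffer, pH 7.4.

Support for this is slim and comes from mouse brain, so spend a few inserts on a pilot. One, two and four hours at 4°C are untested starting points, and thin cultures may need less. Select the briefest treatment that holds structure and GFP, wash immediately, and handle the soft slices gently. Stain sister cultures fixed at 4% in the same run to see what you gain.

Then keep fixation and stimulation identical across ages. For each pup and age, report 100 × double-positive somata / all GFP somata, stating the fixation. Use thin confocal planes, because pyramidal cells and their dendrites may now stain and cannot serve as negatives. Your percentages will be lower bounds, as some neurons show nNOS only in their processes.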